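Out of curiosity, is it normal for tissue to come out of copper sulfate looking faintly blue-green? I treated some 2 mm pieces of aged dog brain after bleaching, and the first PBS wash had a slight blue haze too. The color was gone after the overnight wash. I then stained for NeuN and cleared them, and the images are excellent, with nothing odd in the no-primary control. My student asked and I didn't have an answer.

Yes, that's normal, and nothing is wrong with your samples. Copper(II) ions are blue in solution, and they bind loosely to proteins and other tissue components, so the pieces pick up a tint. Against the pale yellow of bleached brain, that often looks blue-green. Pieces 2 mm thick hold enough copper for you to notice a color that you'd probably miss in a thin section.

The haze in the first wash was almost certainly copper phosphate. Copper carried over with the tissue meets the phosphate in PBS and forms a fine, pale blue precipitate, because the salt is very poorly soluble at neutral pH. That is one reason the treatment is usually made up in mildly acidic ammonium acetate, around pH 5, where the copper stays dissolved. The color fading overnight fits with the excess washing out, and your excellent NeuN images and clean control show that whatever remained caused no practical trouble.

For your student, the short version is that the tissue was temporarily tinted by copper, and some of that copper reacted with the wash buffer. The color isn't a measure of how well the lipofuscin was quenched, so losing it doesn't mean that the effect has washed away. You can demonstrate the haze by adding a drop of copper sulfate stock to a tube of PBS and another to a tube of distilled water. The PBS should turn cloudy while the water stays clear.

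I'd keep the protocol as it is. If you'd like to avoid the haze, give the pieces two or three rinses of about ten minutes each in distilled water or copper-free acetate buffer before they go into PBS, and collect those rinses with the copper waste.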